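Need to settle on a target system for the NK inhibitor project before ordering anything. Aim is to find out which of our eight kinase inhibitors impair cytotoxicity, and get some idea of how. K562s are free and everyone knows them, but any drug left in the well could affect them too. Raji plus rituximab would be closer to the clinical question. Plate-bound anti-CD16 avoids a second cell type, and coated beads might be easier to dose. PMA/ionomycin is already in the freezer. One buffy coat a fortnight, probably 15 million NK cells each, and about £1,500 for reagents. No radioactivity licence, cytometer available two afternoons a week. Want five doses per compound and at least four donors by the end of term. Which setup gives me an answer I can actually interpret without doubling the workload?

Use K562s, reading killing and CD107a in the same well by flow. Anti-CD16 and PMA/ionomycin alone can't measure killing.

1. Rest NK cells overnight in 100 U/ml IL-2, then pretreat for an hour with matched DMSO throughout.
2. Add 50,000 to 25,000 dye-labelled K562s for four hours with drug and CD107a antibody present, then stain for CD56 and viability. Five doses in duplicate use four million cells.
3. Include DMSO, NK-only and drug-treated K562-only wells. Don't wash out, as reversible inhibition will fade.
4. On your second afternoon, retest hits at one dose with plate-bound anti-CD16, which excludes target effects, and PMA/ionomycin, where rescue suggests a proximal signalling block. Reduced killing with normal CD107a suggests polarisation, granule content or target protection.

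Four donors take eight weeks. Choose Raji/rituximab instead only if ADCC is the claim you need.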